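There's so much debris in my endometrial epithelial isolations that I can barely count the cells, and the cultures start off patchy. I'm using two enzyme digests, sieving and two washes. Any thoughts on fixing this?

Try replacing your washes with gravity settling, since spinning pellets the debris along with the glands. Backwash the sieve into 10 mL of medium, let the glands settle for five to ten minutes, remove the supernatant and repeat two or three times. Keep the supernatants until you've checked them for small glands.

If debris persists, overdigestion is the likeliest cause, especially if your second digest goes to single cells. Check every ten minutes, pipette gently and stop when glands are free but intact. You may not need that digest at all. Stringy material suggests DNA or mucus, so include DNase I at 50 to 100 µg/mL and rinse away mucus and clots before mincing. Bloody samples may also need a brief red cell lysis.

To find the source, examine a drop after each step. Debris present from the start comes from the tissue, whereas fraying glands and rising trypan blue uptake implicate digestion.

Some patchiness is normal because glands grow out as islands. Plate small fragments generously on collagen and leave them undisturbed for 48 hours. For counting, dissociate just one aliquot and use acridine orange with propidium iodide, which ignores most debris.

For samples that stay dirty or sparse, expand the glands as organoids first, as passaging clears the debris.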